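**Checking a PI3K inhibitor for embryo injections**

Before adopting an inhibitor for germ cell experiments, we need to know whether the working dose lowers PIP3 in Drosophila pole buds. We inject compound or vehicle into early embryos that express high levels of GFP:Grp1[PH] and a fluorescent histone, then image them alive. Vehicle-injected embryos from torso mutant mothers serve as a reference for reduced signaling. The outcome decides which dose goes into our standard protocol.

1. Do not judge a dose by whether the poles go dark. Even Torso-deficient embryos can keep bright, enlarged polar domains, possibly because spare sensor binds other lipids. An effective drug might likewise appear inactive.

2. Glue embryos with the posterior against the coverslip. With a 60× oil lens, image the first 20 µm in 1 µm slices twice a minute, so that separate buds can be followed.

3. Set cycle 10 metaphase as time zero and include the previous 300 seconds. Normal buds already destroy Torso through Germ cell-less, so further decreases can be small and depend on timing.

4. Outline every bud and nucleus in three dimensions. Erode the bud and remove the nucleus to obtain cytoplasm. Subtract the eroded bud from a dilated bud to obtain a shell covering the rim, and retain pixels exceeding 105% of the perinuclear cytoplasmic mean. This separates membrane-bound from free sensor.

5. Divide the raw membrane mean by the raw cytoplasmic mean to allow for sensor abundance. Average across buds for each embryo and frame, because embryos are the independent units.

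6. Plot complete curves and compare embryos by Mann–Whitney test at a preselected time. Use metaphase for the torso reference, which may resemble wild type minutes earlier. Choose the drug's time from a separate pilot, since it may differ.

7. Include gcl mutants to confirm that you can detect high PIP3. Use true wild type for the baseline, because gcl heterozygotes read high.

8. Repeat with a general membrane marker, since a parallel shift would point to altered bud geometry. Also try other pixel thresholds, because selecting bright pixels can compress differences.

9. Report relative changes only, as low values may include nonspecific binding. This approach rests on limited experience with one sensor, so confirm your chosen dose with lower expression or a second probe.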